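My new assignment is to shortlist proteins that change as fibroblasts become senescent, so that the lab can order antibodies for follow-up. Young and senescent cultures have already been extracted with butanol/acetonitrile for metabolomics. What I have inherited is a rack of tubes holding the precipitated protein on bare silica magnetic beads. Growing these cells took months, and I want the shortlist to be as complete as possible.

I cannot shortlist what I never detect, so digestion comes first. My habitual room-temperature overnight trypsin could forfeit a fifth to a quarter of the identifications from these beads. Its low missed-cleavage rate would hide that, since unrecovered protein never enters the calculation.

Instead, I will use heat-stable rapid trypsin at 1:10 enzyme:protein in its buffer, with 5 mM TCEP and 20 mM chloroacetamide, shaking at 60 °C for 40 minutes before acidifying and desalting the supernatant. Support for this is limited, so I will first compare protein counts using spare cells.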